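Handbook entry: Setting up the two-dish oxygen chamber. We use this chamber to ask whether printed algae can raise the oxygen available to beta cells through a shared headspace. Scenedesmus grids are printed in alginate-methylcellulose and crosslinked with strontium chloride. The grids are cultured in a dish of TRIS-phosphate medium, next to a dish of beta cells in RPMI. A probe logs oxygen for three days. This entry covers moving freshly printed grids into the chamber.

Most people would simply crosslink the grids and add their culture medium, and that is correct here.

1. Crosslink for ten minutes in 70 mM SrCl₂ to set the alginate.
2. Replace the bath immediately with TRIS-phosphate, covering the grids so they stay wet. A separate five-minute soak in this medium prevents delayed death when algae are bound for RPMI-based medium. These grids remain in their own medium, so they need none.
3. Close the chamber, switch on the red light to drive photosynthesis, and begin logging.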